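An assay with capacity to spare overlooks partial changes. Worm lamin, which lines the nucleus, normally becomes extractable by detergent when phosphorylated at meiosis. It can still wash out with some phosphorylation sites missing, possibly because the rest suffice, although its movement within the nucleus is defective.

Likewise, immunising with a protein crowded with small chemical groups lets B cells recognising those groups dominate almost completely. A gene affecting that competition appears irrelevant until the crowding is reduced.

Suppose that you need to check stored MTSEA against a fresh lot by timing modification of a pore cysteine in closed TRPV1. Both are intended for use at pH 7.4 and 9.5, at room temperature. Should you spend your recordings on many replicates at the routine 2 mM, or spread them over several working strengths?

Lost potency resembles the missing phosphorylation, and 2 mM the crowded antigen. Replicates there could pass a badly degraded stock.

Millimolar modification can be nearly saturated, apparently through a slow conformational step. On evidence from one site, losing nine tenths of the active reagent may merely double the time constant, and greater thiolate reactivity need not reduce it. Spread the recordings as follows.

1. Test fresh reagent at 2 and 0.1 mM at each pH, measuring inhibition after washout.
2. Calculate the charged concentration, using pKa 8.5, and check that time constants rise linearly with its inverse. Leave the intercept free.
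3. Divide slope by intercept to estimate the half-maximal concentration.
4. Compare the lots below that concentration.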